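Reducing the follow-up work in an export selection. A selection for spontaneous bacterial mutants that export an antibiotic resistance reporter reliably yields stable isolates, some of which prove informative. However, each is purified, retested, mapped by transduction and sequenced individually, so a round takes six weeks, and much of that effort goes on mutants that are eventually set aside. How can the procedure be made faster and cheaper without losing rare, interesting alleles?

Sequence before mapping, and put a cheap plate screen ahead of both, so that only distinct, promising alleles get individual attention. That should bring a round down to roughly three weeks, depending on sequencing turnaround.

1. Review what was discarded in earlier rounds and design against the commonest class. A second copy of a gene that keeps being knocked out hides recessive hits, while a transcriptional lacZ fusion flags reporter overexpression. Keep some selections in the original parent, since the duplication also hides interesting recessive alleles of that gene.
2. Start 24 to 48 small independent cultures and take one colony of each size or appearance from each. This avoids most siblings. Pick again a day or two later, because unusual alleles may grow slowly.
3. Streak once, array in 96-well plates and freeze everything in 15% glycerol, so every later decision is reversible.
4. Pin the array onto an antibiotic series, with and without inducer if the reporter is regulated. Add an unrelated antibiotic to flag general resistance and MacConkey agar to flag envelope defects. Include the parent and known mutants on every plate.
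5. Group isolates by profile. If one small locus accounts for most hits, check it by amplicon sequencing first. Otherwise, go straight to genomes at 30 to 50 times coverage, including the parent, several isolates per group and every oddity. If your reporter is beta-lactamase without a Sec signal peptide, check secY before buying genomes. Its prl alleles let Sec export the unchanged reporter, bypassing your pathway, and can become a large share once the commonest class is blocked.
6. Call variants with breseq, checking insertion sequence junctions and amplifications too. Spontaneous mutants usually carry very few changes, so independent hits in one gene are strong evidence of cause.
7. Confirm representative alleles and promising singletons by recombineering or transduction, followed by a direct export assay. Reserve full mapping for isolates whose genomes remain ambiguous.

If sequencing is the main expense, pool about ten isolates at 300 to 500 times coverage and trace variants back by PCR, accepting poorer detection of rearrangements. Before switching, run a previously characterized collection through the screen blind and confirm that it retains the alleles you valued.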